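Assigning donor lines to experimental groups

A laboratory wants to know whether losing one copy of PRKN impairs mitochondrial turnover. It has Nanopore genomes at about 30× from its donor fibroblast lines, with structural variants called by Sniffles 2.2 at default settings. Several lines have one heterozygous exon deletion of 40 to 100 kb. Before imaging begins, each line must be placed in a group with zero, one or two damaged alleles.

A line with one deletion call cannot yet be assigned. Sniffles can report that deletion correctly while discarding a larger one on the other allele, putting parkin-deficient cells among the carriers. Above 50 kb, it requires a deletion's central depth to fall below about 0.66 of flanking depth, and uneven coverage can lift the expected 0.5 past that limit.

For every line, plot binned depth across PRKN and a few megabases on either side. Calculate copy number as 2 × local depth / diploid baseline. Then rerun with `--long-del-coverage 1.5 --long-dup-coverage 1.1`, which can recover the lost deletion. The false-positive rate of these settings is unknown, so check new calls against depth and junction reads.

Large gains can stay uncalled even after tuning and realignment. Judge them by depth, where ratios near 1.5 and 2 suggest duplication and triplication.

Phase any two variants with reads or optical mapping. Admit a line to the carrier group only when its remaining exons have normal dosage and neither relaxed nor small-variant calling finds a credible second variant.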